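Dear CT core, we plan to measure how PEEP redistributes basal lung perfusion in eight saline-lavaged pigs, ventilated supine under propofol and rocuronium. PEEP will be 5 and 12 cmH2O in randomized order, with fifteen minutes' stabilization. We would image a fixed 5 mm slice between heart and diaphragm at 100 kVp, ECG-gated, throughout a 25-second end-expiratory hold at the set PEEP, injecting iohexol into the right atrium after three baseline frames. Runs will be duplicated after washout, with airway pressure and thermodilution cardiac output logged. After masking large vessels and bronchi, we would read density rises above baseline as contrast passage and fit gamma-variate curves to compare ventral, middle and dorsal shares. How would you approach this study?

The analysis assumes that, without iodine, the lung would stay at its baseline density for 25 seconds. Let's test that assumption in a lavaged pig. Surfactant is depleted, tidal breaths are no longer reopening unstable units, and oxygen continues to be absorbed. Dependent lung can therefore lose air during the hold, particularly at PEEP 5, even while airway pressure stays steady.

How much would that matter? PEEP is maintained after fifteen minutes of stabilization, and most collapse follows soon after expiration. Later drift should be slow beside the rise and fall of a bolus, and a large drift would show in our curves as a tail that keeps climbing.

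Could different tissue enter the slice instead? That happens during tidal breathing, when lung slides along a craniocaudal density gradient. The gradient varies between laboratories, so a within-breath study should measure its own. Our pigs are paralysed and held at constant pressure, so baseline and contrast frames sample essentially the same tissue. PEEP shifts the anatomy between runs, but each run has its own baseline, and we compare only broad regional shares at one basal level.

I would proceed as planned, simply confirming that airway pressure and the baseline frames are steady in each run.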